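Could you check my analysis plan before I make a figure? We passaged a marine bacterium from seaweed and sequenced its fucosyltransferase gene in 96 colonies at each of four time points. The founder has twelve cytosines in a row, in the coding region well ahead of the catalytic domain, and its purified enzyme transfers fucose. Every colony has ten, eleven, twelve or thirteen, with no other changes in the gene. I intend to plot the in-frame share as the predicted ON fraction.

Your plan is sound for these colonies. Scoring by frame becomes unreliable when a collection includes untested lengths that differ from a proven active allele by three, six or another multiple of three bases. Those alleles read through but encode extra or missing amino acids, which an enzyme may not tolerate. For your gene, nine or fifteen would raise that question. Your lengths span only ten to thirteen, so every in-frame colony encodes exactly the enzyme you have already shown to work.

Go ahead in three steps.

1. Label the twelve-base colonies ON.
2. Label the ten-base, eleven-base and thirteen-base colonies OFF. They differ from the founder by −2, −1 and +1, and each loses the frame before the catalytic domain.
3. At each time point, divide the ON count by 96 and plot it with your usual binomial confidence interval.

State in the legend that the calls are predicted from sequence and that activity was demonstrated for the founder allele. You need no further enzyme assays to make this figure.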